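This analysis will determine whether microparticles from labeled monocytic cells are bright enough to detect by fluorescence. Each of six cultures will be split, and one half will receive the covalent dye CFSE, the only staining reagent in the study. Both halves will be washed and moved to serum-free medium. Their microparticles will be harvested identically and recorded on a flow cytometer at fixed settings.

The usual analysis compares stained with unstained particles, which can falsely indicate an antigen when an antibody sticks to particles lacking it. Antigen claims therefore require the same antibody on particles from antigen-negative cells. This study uses only CFSE and asks only about brightness, so the unstained comparison is appropriate.

We will apply one particle gate throughout, subtract each unlabeled median from its labeled partner, and report the mean difference with its confidence interval. We will also report the fraction of labeled events above the unlabeled sample's 99th percentile.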